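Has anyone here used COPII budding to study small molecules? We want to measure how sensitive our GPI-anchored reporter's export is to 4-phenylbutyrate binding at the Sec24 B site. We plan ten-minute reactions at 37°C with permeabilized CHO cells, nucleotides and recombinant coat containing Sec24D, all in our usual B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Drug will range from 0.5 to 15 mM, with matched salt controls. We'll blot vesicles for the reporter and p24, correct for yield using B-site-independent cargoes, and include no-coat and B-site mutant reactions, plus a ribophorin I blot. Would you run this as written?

At 15 mM, an amphiphilic carboxylate could perturb membranes or inhibit budding generally. The B-site-independent cargoes should reveal that, while ribophorin I and the no-coat reaction cover ER fragmentation. Matched salt handles the added sodium and ionic strength. Ten minutes in permeabilized cells leaves little opportunity for transcriptional effects or drug metabolism, and the mutant tests whether export depends on the site.

What remains is whether the site is unoccupied before any drug is added. GPI-anchored cargo reaches the coat through p24 proteins, whose tails can engage the B site using terminal hydrophobic residues and the free carboxylate. Phenylbutyrate mimics that arrangement, with its own carboxylate meeting basic residues in the pocket. B88 contains 160 mM acetate once the magnesium salt is counted, which is about ten times the highest drug concentration and over three hundred times the lowest.

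Acetate lacks the phenyl group and should bind far more weakly, but at that concentration weak binding could be enough. If its dissociation constant were 100 mM, for illustration, simple competition would raise the apparent drug constant about 2.6-fold. It could also reduce p24 capture at baseline, narrowing the measurable response. Every planned control contains the same acetate, so all could behave properly while the reporter appears less sensitive than it is.

This competition is an inference from the chemistry, and its size is uncertain, but it bears directly on the quantity being measured. The experiment should therefore be run with one change, replacing the acetate salts with potassium chloride and magnesium chloride at matched concentrations and pH. Since chloride can itself affect budding, first compare the two buffers with no drug and with one intermediate dose, confirming adequate vesicle yield. If packaging and inhibition agree, the usual B88 is acceptable for the full curve.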